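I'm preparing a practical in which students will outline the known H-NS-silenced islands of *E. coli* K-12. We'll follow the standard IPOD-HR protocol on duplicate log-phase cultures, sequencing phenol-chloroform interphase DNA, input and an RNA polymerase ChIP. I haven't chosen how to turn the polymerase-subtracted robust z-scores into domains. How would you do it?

Any method that saves one fraction can miss targets that travel with another. Purifying mitochondria from parkin-deficient flies conceals a damage signal, probably because the disrupted ones get thrown away.

For that to matter here, your silencer's complexes would have to be depleted from the interphase. That often appears to happen in *Vibrio cholerae*, where negative domains must also be called and checked before polymerase subtraction. Your students are using *E. coli*, however, whose H-NS domains score positive, so conventional calling suffices.

Smooth over 256 and 512 bp. Start a domain wherever the 512 bp track's median across at least 1,024 bp exceeds the 90th percentile of the 256 bp track. Extend it while the median stays above threshold, stopping at zero crossings.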